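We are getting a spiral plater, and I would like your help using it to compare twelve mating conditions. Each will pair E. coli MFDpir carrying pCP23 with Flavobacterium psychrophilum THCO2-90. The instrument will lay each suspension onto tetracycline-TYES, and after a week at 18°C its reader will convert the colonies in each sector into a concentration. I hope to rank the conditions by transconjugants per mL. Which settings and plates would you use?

Most people would begin by adjusting the deposition volume and the reader's size threshold until replicate counts agree. That improves precision, but the reader will still count colonies that never received pCP23. Your recipient can put up hundreds of them on tetracycline-TYES by day six or seven, even with a plasmid-free donor. Spreading the cells in a spiral leaves that selection unchanged, so your ranking could reflect background growth.

Spend the effort on the vector. Assemble a version of pCP23 with the pZXL5 gentamicin marker replacing the tetQ coding sequence under the existing expression signals, and sequence it. Gentamicin largely keeps the background down, while actual transconjugants are visible after about three to four days.

Resuspend each mating in 1 mL TYES and deposit it on TYES containing 10 µg/mL gentamicin, with diaminopimelic acid left out. Include plasmid-free matings at the same cell density and instrument setting. Read after three to five days at 18°C, expecting empty control spirals. Verify picked clones by plasmid extraction, and rank your twelve conditions on the gentamicin counts.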